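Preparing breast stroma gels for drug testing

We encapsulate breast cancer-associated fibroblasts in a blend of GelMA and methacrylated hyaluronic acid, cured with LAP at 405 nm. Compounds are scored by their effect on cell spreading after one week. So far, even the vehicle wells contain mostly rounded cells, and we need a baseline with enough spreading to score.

The fibroblasts share the mixture with illuminated LAP, whose radicals may kill fragile stromal cells.

1. Stain for viability first, because activating factors cannot make dead cells spread.
2. Before harvesting, give 5 mM N-acetylcysteine for two hours at 37 °C to strengthen antioxidant defenses. This is the essential change.
3. Rinse three times in PBS, since leftover scavenger can hinder crosslinking.
4. Harvest and cure promptly, so that protection has little time to fade.
5. Compare survival and spreading with unprotected cells on day 7, because rescue is partial in pancreatic stroma and unverified for these cells and this blend.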